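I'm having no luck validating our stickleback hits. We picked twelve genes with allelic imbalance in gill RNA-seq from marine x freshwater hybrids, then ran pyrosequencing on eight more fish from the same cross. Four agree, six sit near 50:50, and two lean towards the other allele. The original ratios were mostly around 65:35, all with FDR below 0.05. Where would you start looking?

I'd start with the original allele counts, fish by fish. My best bet is that the test overstated the evidence, and picking the top hits then exaggerated the effects. A true 65:35 should be easy to see by pyrosequencing in eight informative fish.

1. Check the statistics first. Binomial tests, especially on pooled reads, ignore variation between fish and libraries. Look for hits driven by one animal, low counts or duplicate reads, then refit with a beta-binomial model using fish as replicates.

2. Look for mapping bias. The standard reference is a freshwater fish, so be suspicious if the failures mostly favoured the freshwater or reference allele. Remap with WASP filtering, and drop genes with close paralogues or SNPs that disagree.

3. Ask whether the new fish carry the same alleles. With outbred parents, siblings can be heterozygous at your marker but differ at the regulatory variant, giving balanced or even reversed ratios. Individual fish falling into distinct groups is the clue. Genotype the parents to confirm which allele is marine, and compare fish with matching haplotypes.

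4. Test each pyrosequencing assay on heterozygous genomic DNA. It should read near 50:50, so normalise modest skews and redesign beyond about 60:40, checking for SNPs under the primers. Include a no-RT control, and use more cDNA if replicate PCRs differ by over five percentage points.

5. Compare the two batches. Salinity, temperature, age and how much arch went in with the filaments can all change a real imbalance.

The quickest way to separate these is to pyrosequence the original RNA alongside DNA from the same fish. If the imbalance disappears, the problem is technical, most likely counting noise or mapping. If it holds, look at genotype and conditions in the new fish. Should the original RNA be gone, deep amplicon sequencing of the new cDNA and DNA will independently check the assays.

I wouldn't interpret the two reversals until they differ clearly from their DNA controls.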